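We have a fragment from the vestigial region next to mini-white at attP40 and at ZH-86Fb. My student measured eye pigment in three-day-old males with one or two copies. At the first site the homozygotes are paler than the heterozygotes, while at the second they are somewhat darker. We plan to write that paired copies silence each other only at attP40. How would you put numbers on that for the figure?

The usual approach is to call silencing when homozygotes are paler, or fall short of a doubling, but this can miss or understate it. At some sites, mini-white by itself rises far more than twofold in homozygotes. Your darker flies could therefore be strongly silenced.

Before writing that sentence, obtain the same reporter without the fragment at each site. Measure both zygosities of all four lines together, using replicate pools of 30 to 50 heads from three-day-old males. For each site, calculate:

Pairing-sensitive silencing score = (test heterozygote / test homozygote) / (empty heterozygote / empty homozygote).

Never share a control between sites, because the baseline depends on position. Plot each score with uncertainty propagated from all four means, and look for values clearly above 1. Alongside it, show the pigment values and the empty/test ratio for each zygosity.

For now, the pale homozygotes give qualitative evidence of pairing-sensitive silencing at attP40. Its strength there is unknown, and the result at ZH-86Fb is undetermined.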